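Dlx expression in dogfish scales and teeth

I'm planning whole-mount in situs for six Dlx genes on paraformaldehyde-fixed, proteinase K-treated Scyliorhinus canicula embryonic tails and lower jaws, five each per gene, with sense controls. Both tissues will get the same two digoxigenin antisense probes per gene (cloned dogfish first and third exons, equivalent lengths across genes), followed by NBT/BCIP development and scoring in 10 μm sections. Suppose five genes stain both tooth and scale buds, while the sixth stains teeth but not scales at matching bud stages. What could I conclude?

Your interpretation rests on one negative result, so the first thing to consider is whether the sixth gene's probes are simply poor. Equal lengths don't guarantee equal labelling or hybridisation, which would matter if you were ranking genes by intensity. Here, though, you are comparing the same probes between tissues, and they stain teeth. A failed probe can't explain that. A weak one could put scales below detection while teeth remain just above it, but that is only a plausible explanation if the tooth signal is itself marginal. Clear tooth staining beside blank scales, after comparable development, needs a substantial difference between the tissues.

What doesn't automatically cancel is access. Tails and jaws differ in thickness and may respond differently to proteinase K, so superficial scale buds could be overdigested, or mineralising ones poorly penetrated. Sectioning after staining wouldn't correct either problem. However, five other genes stain scale buds at the same stages under the same treatment, showing that those buds retain RNA and admit both probe and antibody. A preparation artefact would have to affect all five tails for one gene while sparing those for the others, which is unlikely. Matching bud stages also removes the most obvious timing explanation.

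With clean sense controls and clear cellular staining in the teeth, you can conclude that teeth and caudal scales share expression of five Dlx genes, while the sixth is differentially expressed, being present in tooth buds and undetectable in scale buds at the stages examined. That supports a largely shared developmental programme with a specific regulatory difference. I would describe it as “not detected in caudal scale buds”, since the result doesn't exclude trace expression or expression in later body scales, and it doesn't show that the gene is required to make a tooth.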